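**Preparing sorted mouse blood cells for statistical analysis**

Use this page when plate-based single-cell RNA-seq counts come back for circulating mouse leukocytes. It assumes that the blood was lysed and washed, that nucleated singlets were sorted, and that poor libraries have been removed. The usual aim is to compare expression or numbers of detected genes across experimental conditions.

1. Compute every well's mean log(normalised counts per million + 1) for Hba-a1, Hba-a2, Hbb-bs and Hbb-bt, along with its globin share of counts. Red cells can escape lysis and accompany leukocytes, leaving globin in roughly two-fifths of wells that standard filters accept.
2. Inspect histograms of the score and each gene. Distinct, shared peaks suggest co-sorting, whereas uniform signal extending to empty wells suggests ambient RNA.
3. Set categorical tiers at this dataset's valleys, since their positions shift with depth and scaling. Use the score itself if no valleys appear.
4. Preserve clearly identified leukocytes with sufficient non-globin depth, since globin alone does not make them erythroid.
5. **Enter tier as a covariate in both comparisons.** Globin can consume many reads, lowering apparent expression and gene detection.
6. Break tiers down by animal, plate and condition to expose confounding. Verify that clusters are independent of tier and that findings survive in globin-free wells.
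7. Record your positive fraction and the effect of adjusting, because evidence on both is sparse.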